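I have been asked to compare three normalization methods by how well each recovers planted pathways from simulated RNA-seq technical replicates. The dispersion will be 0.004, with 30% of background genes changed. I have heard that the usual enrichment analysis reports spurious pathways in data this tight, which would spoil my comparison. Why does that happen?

Low dispersion is the cause: at 0.01 or below, sample-permuting gene set enrichment analysis (GSEA) falsely calls many sets in simulations, even well-replicated ones. The mechanism is less certain. Changed genes' signal-to-noise scores rise with count, so a few abundant genes might dominate a set. Or changed genes might all score so highly that an ordinary share suffices. Either way, preranking avoids these calls. I will run unweighted preranked GSEA after each normalization, check that it finds my planted pathways, and confirm key sets with the correlation-aware test camera.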